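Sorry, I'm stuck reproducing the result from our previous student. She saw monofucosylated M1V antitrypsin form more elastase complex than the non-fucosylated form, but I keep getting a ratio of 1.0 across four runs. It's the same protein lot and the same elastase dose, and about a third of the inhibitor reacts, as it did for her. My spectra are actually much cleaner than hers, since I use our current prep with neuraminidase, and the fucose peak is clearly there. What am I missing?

My best bet is the neuraminidase. In M1V, the fucose advantage depends on sialic acid, so 1.0 is the expected ratio after desialylation, even with the fucose peak intact. The likely, though unproven, reason is that core fucose at Asn271 repositions the glycan's sialylated tips, which can reach the reactive center loop. If her messier spectra came from untreated protein, you could both be right. Check her notebook or raw masses for sialic acids, at 291 Da each.

Then split your lot three ways and run each in triplicate, at your current elastase dose:

1. Prepare one portion untreated, following her protocol and buffer exactly.
2. Give the second a mock digest, with the same incubation and cleanup but no enzyme.
3. Take the third through your current neuraminidase prep.

If the preference returns in the first two, desialylation is responsible. If it returns only in the first, suspect the incubation or buffer exchange. Compare fucosylated and non-fucosylated peaks with the same antennae and sialic acid count, normalized to their starting proportions. Keep any M3 peaks separate, since that variant is only 14 Da lighter and lacks the preference even when sialylated.

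If all three give 1.0, reprocess her raw data your way. Overlapping peaks or adducts could have inflated her ratio, and two fucoses differ from one sialic acid by only 1 Da.

If the untreated spectra are too crowded, react with elastase first and add neuraminidase afterward, checking that the complex survives. The covalent complex should preserve which glycoforms reacted, while you keep your clean spectra.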